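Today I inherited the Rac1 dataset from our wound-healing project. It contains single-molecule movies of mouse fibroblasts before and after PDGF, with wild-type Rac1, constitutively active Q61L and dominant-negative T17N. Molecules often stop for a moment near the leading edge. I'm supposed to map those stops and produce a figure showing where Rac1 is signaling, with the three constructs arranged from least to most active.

What could be holding Rac1 still? Effectors could, but so could exchange factors recruited to the edge. T17N works by tying up those activators. If they are trapped more than the effectors, it could stop more than Q61L, and my map would show signaling where Rac1 is merely stuck upstream.

So my baseline should be serum-starved wild-type. I also need movies of candidate partners, perhaps Tiam1 upstream and PAK1 downstream, at the same times after PDGF. For each I'll divide trapped time by tracked time. Weighting each free or bound state's trapped fraction by the share of time Rac1 plausibly spends there, then summing, will give me a rough expected order.

I'm borrowing this reasoning from KRAS, where labs have had mixed results, so I need to check it here. I'll request a Rac1-GTP pull-down and two-color imaging with the exchange factor, using an inert membrane protein for comparison. If T17N stops often, carries little GTP and sits beside its activator, I'll suspect unproductive binding and test it by knockdown. Until then, the figure legend will say only "trapping."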